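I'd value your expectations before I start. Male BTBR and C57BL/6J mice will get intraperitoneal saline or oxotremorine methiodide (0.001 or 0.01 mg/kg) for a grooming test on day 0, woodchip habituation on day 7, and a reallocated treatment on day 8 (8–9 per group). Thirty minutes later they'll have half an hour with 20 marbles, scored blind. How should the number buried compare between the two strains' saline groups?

Marble burying largely reflects repetitive digging, and BTBR mice are strongly inclined to repetitive behaviour, so I'd start by expecting them to bury more than C57BL/6J.

Some of your day 8 saline animals will have had oxotremorine on day 0, so could that linger? Either the drug or an adaptation to it would have to last eight days. This is one very small dose of a charged, water-soluble agonist whose effects should be gone within hours. Lasting muscarinic receptor downregulation generally takes sustained or repeated exposure, and any brief desensitisation should have reversed long before the marbles go in. Both strains also share the same injection and handling history. I'd treat these as ordinary saline controls.

Absolute counts will depend on bedding depth and your burial criterion, and with 8–9 per group a few individuals may overlap. Still, the BTBR saline group should bury clearly more: as a rough guess, 10–14 of the 20 marbles, against 4–8 for C57BL/6J.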